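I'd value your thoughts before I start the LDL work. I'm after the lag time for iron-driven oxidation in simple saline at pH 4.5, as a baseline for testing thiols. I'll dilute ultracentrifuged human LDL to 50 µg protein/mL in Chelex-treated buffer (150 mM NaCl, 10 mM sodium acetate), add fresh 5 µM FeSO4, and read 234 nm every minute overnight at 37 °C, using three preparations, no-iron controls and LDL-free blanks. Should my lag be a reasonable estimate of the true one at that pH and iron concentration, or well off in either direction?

Acetate is in 2000-fold excess over iron, so could it tie the metal up? At pH 4.5, only about 4 mM is ionised, and with a ferrous binding constant of roughly 10 per molar, that complexes just a few percent, which exchanges rapidly. Ferric iron binds acetate better, but it hydrolyses extensively at this pH anyway, so I wouldn't expect much change in its cycling. Chelex limits stray metals, your controls cover background oxidation and iron absorbance, and three preparations will show the variation in LDL itself. Your lag should be a reasonable estimate for that pH and iron concentration, and a sound baseline for the thiols.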